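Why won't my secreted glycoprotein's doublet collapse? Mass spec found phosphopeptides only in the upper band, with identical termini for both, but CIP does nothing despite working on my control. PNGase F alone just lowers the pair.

My best bet is still phosphorylation, since a doublet can survive phosphatase and PNGase F separately yet collapse with both. Glycans or folding may keep CIP from the phosphates, or the glycans may mask the shift. Your control only shows that the enzyme is active.

Try the treatments in sequence. Exchange into phosphate-free buffer, heat for 10 minutes at 95 °C in 0.5% SDS with 40 mM DTT, add NP-40 to 1% and EDTA-free protease inhibitors, and digest with PNGase F. Dilute the SDS below 0.1%, then add about 400 units of lambda phosphatase with 1 mM manganese for an hour at 30 °C. Include mock and single digests, all handled identically, and spike your control into a parallel aliquot. The key comparison is PNGase F alone against both enzymes.

- If the doublet collapses, phosphorylation probably explains the gap. Check that the merged band keeps roughly the combined signal, since degradation can mimic collapse.
- If the spiked control resists, something in the sample is inhibitory, usually phosphate from the medium, EDTA or phosphatase inhibitors. Desalt again and repeat.
- If only the control shifts, the phosphate may accompany another modification, most likely O-glycans, which PNGase F leaves behind. Try sialidase plus O-glycosidase, remembering that these only remove simple cores.

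If it still holds, use Phos-tag on deglycosylated material or repeat mass spec to check that the phosphate actually came off. You can also mutate the mapped sites to alanine or knock down FAM20C, the main kinase for secreted proteins, which avoids the access problem altogether.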